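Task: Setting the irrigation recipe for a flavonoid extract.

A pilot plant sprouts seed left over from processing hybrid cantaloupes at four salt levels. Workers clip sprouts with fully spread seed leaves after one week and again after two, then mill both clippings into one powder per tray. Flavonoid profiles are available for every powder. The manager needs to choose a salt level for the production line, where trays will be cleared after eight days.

Do not choose from these powders. Production will collect only early sprouts, whereas the powders include late ones, which can respond differently to salt. The chemical gap between the two can exceed the salt effect itself.

Repeat the series, drying, weighing and assaying each clipping separately, with the first taken on day 8. Model salt, clipping and their interaction, treating tray as random. Choose the dose from the early clipping's flavonoid yield, calculated as concentration times dry mass. Evidence for this pattern is limited, so compare the clippings to confirm it.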